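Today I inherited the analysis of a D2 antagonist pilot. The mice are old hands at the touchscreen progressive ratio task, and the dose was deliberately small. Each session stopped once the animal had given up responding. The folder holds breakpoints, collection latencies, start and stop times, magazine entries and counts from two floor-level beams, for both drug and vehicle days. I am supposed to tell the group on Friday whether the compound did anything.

First I need to split this into two predictions, one for the learned task and one for spontaneous movement. With so little antagonist, I expect breakpoint could hold while activity drops. Collection latency belongs with the task measures, because these mice have rehearsed that trip for months. If I stopped at those columns, I could call an active compound inactive.

The sessions differ in length, so I will divide each count by stop time minus start time. I will keep front, rear and magazine rates separate and pair them with each mouse's vehicle days from this pilot.

If rates are lower and breakpoint is steady, my answer is that the compound did something, and I will propose waiting longer after injection before we try more. If breakpoint is lower too, a front-only decline would point towards engagement, while a decline throughout would make me suspect motor suppression.

I should remember that the evidence for this ordering is slim. I will suggest a second D2 antagonist, with fresh vehicle sessions, as our check.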